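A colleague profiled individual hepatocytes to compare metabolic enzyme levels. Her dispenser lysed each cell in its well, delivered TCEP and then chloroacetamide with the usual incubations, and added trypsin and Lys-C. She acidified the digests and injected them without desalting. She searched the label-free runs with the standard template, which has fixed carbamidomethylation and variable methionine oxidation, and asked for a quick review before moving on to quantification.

The chloroacetamide added after TCEP means that her cysteines were reduced and capped, so the template matches her chemistry. Single-well digests lose cysteine peptides when reduction is omitted, or when free thiols are searched as though alkylated. Neither applies here. Using DTT alone, followed by acid and an unmodified-cysteine search, is a remedy for preparations lacking both steps, although its record across laboratories is mixed and it needs a local check against untreated cells. She should keep fixed carbamidomethylation, inspect her blanks as usual and proceed to quantification.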